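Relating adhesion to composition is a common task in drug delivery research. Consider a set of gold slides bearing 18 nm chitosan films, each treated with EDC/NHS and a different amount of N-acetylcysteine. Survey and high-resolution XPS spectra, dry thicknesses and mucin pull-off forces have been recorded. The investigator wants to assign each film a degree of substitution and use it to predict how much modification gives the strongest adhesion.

A degree of substitution is meaningful only when the sulfur belongs to the polymer. On gold, excess thiol can apparently dislodge adsorbed chitosan and occupy the metal. Converting all sulfur into substitution may then overstate loading twofold or more, and attribute the adhesion of a partly stripped slide to highly modified chitosan. Screening must precede calculation.

First, verify the preparation. The series should span about 0.4–20 mg/mL at a final pH near 6.5, because acid also removes chitosan. Supply any missing controls: buffer, coupling agents without thiol, and thiol without coupling agents.

Second, and most importantly, examine thickness and gold together. A film thinner than its buffer control has lost material, whereas one below only the coupling-agent control may carry fewer EDC adducts. Include Au 4f in the composition. Continuous films show a few tenths of a percent at most, and an increase accompanying thinning signifies detachment.

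Third, resolve S 2p into gold thiolate (162 eV), thiol or disulfide (164 eV), and oxidized sulfur or MES (168–169 eV). Exclude every slide with thiolate or film loss, remembering that loss becomes visible first. Subtracting thiolate cannot rescue a slide, since the remainder need not be attached to chitosan.

Fourth, calculate for accepted slides:

S(164) = total sulfur × 164 eV area fraction.

Compare this with the thiol-only control to assess adsorption. Because chitosan has one nitrogen per sugar unit, S(164)/N roughly estimates low degrees of surface substitution. It reads low, since EDC adducts and the graft add nitrogen.

Finally, plot adhesion against these estimates alone. For maximum usable loading, select the lowest concentration at which S(164) levels off, and confirm retention of film and thiol after a week in phosphate-buffered saline at 37 °C.

Displacement has not been observed directly, and sulfur on intact films may approach the detection limit. Check replicate slides before trusting a trend.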